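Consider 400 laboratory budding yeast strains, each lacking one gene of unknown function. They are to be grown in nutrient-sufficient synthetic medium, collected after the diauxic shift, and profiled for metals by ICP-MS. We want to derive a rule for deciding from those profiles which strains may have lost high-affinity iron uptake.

A low-iron rule would discard real uptake mutants. ICP-MS reports accumulated metal, not uptake rate, and here losing Fet3 or Ftr1 leaves iron statistically unchanged while raising molybdenum up to twofold. The rule must therefore include Mo. Uptake also requires copper, giving:

Candidate = high Mo OR low Fe OR low Cu.

Judge each against the collection median (false discovery rate 0.05). The rule's yield against alternatives is untested, and some mitochondrial mutants also qualify. Hence follow up every candidate, weighing chelator sensitivity, iron-regulon induction, metal rescue and glycerol growth together.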